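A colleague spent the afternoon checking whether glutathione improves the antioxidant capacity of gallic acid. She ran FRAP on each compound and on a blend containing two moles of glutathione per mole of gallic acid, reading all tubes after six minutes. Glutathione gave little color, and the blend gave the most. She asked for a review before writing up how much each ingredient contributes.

The blend's reading cannot be divided between its ingredients. In FRAP, a nearly silent thiol at twofold molar excess can roughly double a phenol's signal, and some pairs approach fivefold. Subtracting glutathione's own reading leaves this assay bias intact, and allowing one or two recycled electrons per thiol tends to undercorrect. To measure gallic acid, she should add about 2.5 moles of mercury(II) acetate per mole of glutathione before the reagent. Mercury is highly toxic and requires hazardous-waste disposal. For an additive total, she should use the copper-based CUPRAC assay.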